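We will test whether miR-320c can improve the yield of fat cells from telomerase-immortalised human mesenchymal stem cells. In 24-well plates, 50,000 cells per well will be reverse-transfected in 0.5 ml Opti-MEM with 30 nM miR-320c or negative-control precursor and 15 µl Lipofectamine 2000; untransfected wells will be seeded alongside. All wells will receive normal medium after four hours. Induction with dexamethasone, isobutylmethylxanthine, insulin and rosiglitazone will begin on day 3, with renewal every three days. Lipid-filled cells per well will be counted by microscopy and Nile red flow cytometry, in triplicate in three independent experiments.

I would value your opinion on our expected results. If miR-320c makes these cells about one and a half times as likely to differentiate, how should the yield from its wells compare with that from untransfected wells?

At face value, miR-320c wells should yield about 1.5 times as many fat cells as untransfected wells. That assumes transfection leaves cell number and differentiation capacity intact.

A normal dose might, but 15 µl of Lipofectamine 2000 is roughly ten times the usual 1–1.5 µl for a 24-well plate. Four hours at that dose, on freshly detached cells in Opti-MEM, is likely to kill many of them. Losing just a third of the cell number at induction would cancel your gain. Survivors can regrow, but three days is unlikely to repair heavy losses, and sparse, stressed cultures differentiate poorly. The untransfected wells escape all of this.

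I would therefore expect the miR-320c wells to yield fewer fat cells than untransfected wells, even if the microRNA works. Any benefit would show against the negative-control precursor, provided enough cells survive. Check the volume, titrate around 0.5–1.5 µl per well, confirm similar confluence at induction, and report total cells and percentage differentiated alongside yield.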